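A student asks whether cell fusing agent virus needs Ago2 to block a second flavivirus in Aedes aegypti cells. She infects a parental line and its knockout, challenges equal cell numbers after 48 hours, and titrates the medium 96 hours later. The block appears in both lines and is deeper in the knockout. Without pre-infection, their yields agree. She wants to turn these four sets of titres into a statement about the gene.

Obtain viability measurements through day six before making that statement. The need follows from a simple model.

Let a line yield T when challenged alone. Pre-infection leaves a fraction h of its productive capacity intact, and true exclusion permits a fraction s of the remaining output. The pre-infected titre is T × h × s, so:

Observed exclusion = log10[T / (T × h × s)] = −log10(h) − log10(s).

T cancels, which is why matching control yields settle nothing. Equal counts on day two do not fix h over the next four days either. Without Ago2, a usually mild infection may drive h very low. Observed exclusion can then be large even if s equals one, meaning that true exclusion is gone.

She should therefore inspect wells given only the first virus and calculate 100 × infected MTT signal / mock signal for each line. MTT does not measure h directly, so dividing titres by it is no correction. Comparably healthy lines permit the genetic comparison. A sicker knockout leaves the requirement for Ago2 unresolved.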